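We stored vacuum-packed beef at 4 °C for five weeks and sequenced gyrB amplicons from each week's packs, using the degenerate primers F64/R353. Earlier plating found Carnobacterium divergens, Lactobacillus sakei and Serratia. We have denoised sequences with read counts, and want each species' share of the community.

In Firmicutes, these primers also copy the paralogue parE. If a species yields T reads, with a fraction f from parE, counting gyrB alone leaves T(1 − f).

For Carnobacterium, f is roughly 0.7–0.95, so counts fall 3- to 20-fold. L. sakei loses about a third, and Serratia loses nothing. Unequal losses survive normalisation, so both genes must be counted.

Assign reads against species-labelled gyrB and parE references together, then calculate:

Abundance = (species' gyrB + parE reads) / (all gyrB + parE reads in the sample).

Do not halve the sums. Check these semiquantitative proportions against a mock community.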